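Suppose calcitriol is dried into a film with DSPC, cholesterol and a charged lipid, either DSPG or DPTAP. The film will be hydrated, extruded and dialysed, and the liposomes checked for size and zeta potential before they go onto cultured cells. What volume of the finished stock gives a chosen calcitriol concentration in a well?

Let C₀ be the calcitriol concentration before extrusion and C the concentration after dialysis. Percentage loading is L = 100 × C/C₀.

For a target concentration D in a final volume V, assuming complete recovery gives a stock volume of DV/C₀. That volume actually delivers D × C/C₀, or D × L/100.

These DSPC liposomes have an L of about 2 with either charged lipid, so the cells would receive about D/50. Size and zeta potential cannot supply the correction, because both remain acceptable when loading is poor.

The right volume is therefore DV/C, with C measured for each batch, for example by reversed-phase chromatography at 252 nm. If the measured stock lipid concentration is P, the well also receives lipid at DP/C. A small C thus limits the dose attainable before volume or lipid becomes intolerable.

Replacing DSPC with DOPC raises L to about 60 with little effect on size or charge, cutting the required volume roughly thirtyfold. Make the film with DOPC, measure C, confirm that the cells tolerate the top dose's lipid and volume, and pipette DV/C.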